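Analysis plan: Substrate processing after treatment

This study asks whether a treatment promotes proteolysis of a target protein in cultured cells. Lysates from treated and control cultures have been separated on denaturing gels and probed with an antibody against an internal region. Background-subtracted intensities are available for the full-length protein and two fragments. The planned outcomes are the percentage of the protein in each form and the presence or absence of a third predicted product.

Dividing each band by its lane total could substantially understate or overstate cleavage, and scoring a blank position as zero could dismiss a real product. Antibody signal per molecule can differ among forms that all contain the complete epitope. Neither linear imaging nor a loading control removes that difference. Because the supporting evidence is qualitative and gives no general effect size, we will measure it here.

1. **Prepare references.** We will digest purified target with tenfold increments of protease and keep digests in which each intermediate accumulates.

2. **Compare detection with and without antibody.** Both outcomes depend chiefly on this step. Every digest will be Coomassie stained and blotted in parallel, adding antibodies against both termini where available. An epitope-bearing band that stains clearly but blots faintly will be flagged as poorly detected.

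3. **Assign identities.** Mass spectrometry will compare each band's peptide coverage with that of intact protein. Proposed sites will be tested by deleting about six surrounding residues.

4. **Estimate responses.** Within both linear ranges, we will calculate n = C/M and r = W/n, where C is stain intensity, M is sequence-calculated mass and W is blot intensity for the same load. Differences in dye binding make r approximate.

5. **Test in lysate.** Reference dilutions added to previously denatured lysate will establish whether the factors hold and how little of each fragment is detectable.

6. **Calculate and validate.** Each experimental intensity I will be reported as 100 × (I/r)/Σ(I/r), a percentage of tracked forms. This must recover the stain-based composition of an independent digest. Raw fractions will be retained if the factors are indistinguishable within error.

The third product will be scored as inconclusive unless it is detected or its own spike demonstrates adequate sensitivity. Poorly detected forms will require another antibody or targeted mass spectrometry of gel slices. Should calibration fail, we will report only how each individual band changes between conditions.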